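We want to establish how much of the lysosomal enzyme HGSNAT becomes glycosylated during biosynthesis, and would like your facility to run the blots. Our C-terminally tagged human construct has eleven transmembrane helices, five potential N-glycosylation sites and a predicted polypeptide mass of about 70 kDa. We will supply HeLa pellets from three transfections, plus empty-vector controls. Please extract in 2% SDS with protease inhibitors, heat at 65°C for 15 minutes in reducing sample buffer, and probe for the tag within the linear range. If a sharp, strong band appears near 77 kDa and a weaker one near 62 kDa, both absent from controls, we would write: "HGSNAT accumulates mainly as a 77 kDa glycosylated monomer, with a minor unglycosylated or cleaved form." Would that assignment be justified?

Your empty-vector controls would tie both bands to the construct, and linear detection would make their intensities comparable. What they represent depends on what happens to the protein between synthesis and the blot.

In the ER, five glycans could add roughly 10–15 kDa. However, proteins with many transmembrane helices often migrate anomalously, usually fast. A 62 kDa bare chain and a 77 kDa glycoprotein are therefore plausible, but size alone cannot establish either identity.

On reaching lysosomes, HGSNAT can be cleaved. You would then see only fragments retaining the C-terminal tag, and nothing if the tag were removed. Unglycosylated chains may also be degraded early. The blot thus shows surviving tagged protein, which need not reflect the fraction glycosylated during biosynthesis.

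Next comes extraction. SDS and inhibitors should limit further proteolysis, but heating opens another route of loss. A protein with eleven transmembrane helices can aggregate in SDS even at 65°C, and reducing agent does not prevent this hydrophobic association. We therefore have to consider whether aggregated protein could enter the gel and be your strong band. Nothing in the plan excludes it, since it would retain both the tag and any sugars. Given the fast migration of these proteins, your weaker band could then be the glycosylated monomer.

You might expect an aggregate to smear or run at double the size, and calculation would not tell you otherwise. There is experimental evidence, though not much of it, that one can instead appear as a crisp band close to the predicted mass. The same evidence suggests that lysis directly in SDS can encourage aggregation before any heat is applied.

Your assignment would not be justified yet, so please send enough cells for two preparations from each transfection. We will treat one as you describe. For the other, we will solubilize membranes overnight at 4°C in 1% dodecyl maltoside, then leave the cleared extract in reducing sample buffer overnight at room temperature. Should the signal move from 77 to 62 kDa, we would regard the upper band as a likely preparation artifact. We will assess glycosylation on that gently handled material with PNGase F, including an enzyme-free incubation because the digestion conditions can themselves cause aggregation.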